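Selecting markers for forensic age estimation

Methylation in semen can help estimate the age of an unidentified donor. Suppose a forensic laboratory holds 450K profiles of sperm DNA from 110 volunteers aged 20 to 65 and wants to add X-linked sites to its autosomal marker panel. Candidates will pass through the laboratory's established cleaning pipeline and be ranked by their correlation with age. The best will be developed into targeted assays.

The customary approach is to apply a standard polymorphic-probe list and assume that X loses its proportional share, but some lists leave X untouched. Chen's 2013 polymorphism list names no probe on either sex chromosome, even though the accompanying cross-reactivity list covers both. A supposedly clean age marker could therefore partly reflect the donor's genotype.

Before ranking candidates, look up each list's probes in the manifest and total the unique entries by chromosome, keeping the two kinds of list apart. Replace any polymorphism list lacking X entries with a recent one that has them, ideally covering the five terminal bases and the extension site. For variants with minor allele frequency above 1%, about 150–180 X probes should go. Very few Y entries, or none, can be legitimate. Cross-reactivity should flag far more X probes, around a thousand.

No list identifies every affected probe, so review raw intensities as well when donors belong to poorly represented populations. Document the reference version, cutoff and removals per chromosome in the validation record.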